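Dear colleague,

How much can a quiet reading hide? In the chinchilla cochlea, testing hair cells with two tones of similar pitch yields very little electrical signal. The selected cells are responding, but their currents are out of step and mostly cancel at the electrode.

Likewise, a suspension of drug nanocrystals can keep its average size while growing large needles, probably from dissolved fine particles. Light scattering reports the abundant small particles and can miss the needles altogether. The physics differs, but neither overall reading describes every part of its source.

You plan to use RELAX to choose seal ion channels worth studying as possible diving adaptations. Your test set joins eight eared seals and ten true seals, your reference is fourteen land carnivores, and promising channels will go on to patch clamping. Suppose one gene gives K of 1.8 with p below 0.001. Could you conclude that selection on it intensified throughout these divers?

That K is also one reading from a mixed source. Your families may oppose each other like the currents, and the stronger may set the result as the small particles do. You could then spend months seeking an adaptation in a species whose channel is losing constraint. Fortunately, nothing has escaped your sample, so you need only reanalyse it.

You couldn't yet draw that conclusion. One family can drive significant intensification while the other, diving in the same seas, is significantly relaxed. Run each with its internal branches against the same explicit land reference, leaving the other unlabelled, and correct for multiple tests. If they disagree, repeat the pooled test without the apparent driver, and choose your species from the family results.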